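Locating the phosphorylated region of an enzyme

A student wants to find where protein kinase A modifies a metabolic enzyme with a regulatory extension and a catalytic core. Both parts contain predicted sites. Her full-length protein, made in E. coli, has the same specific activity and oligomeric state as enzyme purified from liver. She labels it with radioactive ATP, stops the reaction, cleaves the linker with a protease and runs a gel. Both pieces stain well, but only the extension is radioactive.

The student should concentrate on the extension and mutate its candidate sites.

An unlabeled domain deserves suspicion when it was expressed alone in bacteria and met the kinase in an unknown state of folding. Such a fragment may hide a site that a shorter piece would display, so nested fragments are needed before the region is dropped. Here, however, the kinase met a complete enzyme with native activity and assembly. The pieces were separated only after labeling had ended. The core's blank band therefore cannot be blamed on a badly folded fragment, and subdividing it could expose residues that the working enzyme keeps buried.

The ordinary mapping procedure applies.

1. Repeat the labeling with kinase-dead and no-substrate controls, adding a tag-only control if the protein is tagged. These establish that the signal depends on both the kinase and the enzyme.
2. Run equal molar amounts of cleaved and uncleaved material. Subtract background and check that the extension accounts for the radioactivity of the intact protein, since a small labeled linker peptide could run off the gel.
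3. List the predicted sites in the extension and mark those conserved in related species.
4. Replace each with alanine in the full-length enzyme, singly and then in combination. Check that the mutants remain soluble and active.
5. Label mutants and wild type together, and compare background-subtracted signal per mole. If the combined mutant retains label, locate the remaining site by mass spectrometry.
6. Look for the same modification in enzyme from cells or tissue. To assess its function, test alanine and glutamate versions in cells lacking the enzyme, remembering that glutamate is an imperfect mimic.

The student can report that the core is not detectably phosphorylated in the intact enzyme under these conditions. She needs no additional core constructs.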